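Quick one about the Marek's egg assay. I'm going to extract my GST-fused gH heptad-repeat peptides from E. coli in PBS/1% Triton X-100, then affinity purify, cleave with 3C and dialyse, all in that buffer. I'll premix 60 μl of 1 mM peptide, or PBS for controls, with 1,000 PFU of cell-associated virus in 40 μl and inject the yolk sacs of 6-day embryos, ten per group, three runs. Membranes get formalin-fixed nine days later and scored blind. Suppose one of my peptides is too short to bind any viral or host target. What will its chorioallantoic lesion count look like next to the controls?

My first thought is that a peptide that binds nothing should leave the lesion count unchanged, but I need to check what else goes into the tube with it. Extraction, purification, cleavage and dialysis all use PBS with 1% Triton X-100, and dialysing against that buffer removes no detergent. Mixing 60 μl of this stock with 40 μl of virus gives about 0.6% Triton, while the controls get none.

That is roughly forty times the critical micelle concentration, and well within the range used to lyse cells deliberately. The infectivity of cell-associated Marek's virus depends on intact, living cells. These would lyse within seconds to minutes in the premix, and any released virions would lose their envelopes. Dilution in the yolk comes too late, and I can't see the cells or any serum in 40 μl soaking up enough detergent to save the inoculum.

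I also wonder whether peptide at 0.6 mM could suppress infection nonspecifically, through aggregation or membrane damage. It might, but a short, nonbinding peptide is an unlikely candidate, and there would be almost no infectivity left for it to suppress.

So I expect few or no lesions with the short peptide, far below the PBS controls and much like every other peptide prepared this way. It would look strongly antiviral because of its buffer. Before using eggs, I would wash the bound fusion protein thoroughly with detergent-free buffer, then cleave and dialyse without Triton, checking for residual detergent because it dialyses poorly. I would use the final dialysis buffer as the vehicle control, add an identically prepared scrambled peptide, and confirm that the infected cells remain viable after premixing. Only then would I expect the short peptide to match the controls.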